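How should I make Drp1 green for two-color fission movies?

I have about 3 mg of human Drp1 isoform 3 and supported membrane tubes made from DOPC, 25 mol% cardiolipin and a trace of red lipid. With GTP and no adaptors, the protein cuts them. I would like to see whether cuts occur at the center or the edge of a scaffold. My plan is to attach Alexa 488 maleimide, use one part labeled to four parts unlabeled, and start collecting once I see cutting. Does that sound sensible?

Seeing cuts won't validate the label, because your four unlabeled parts can do all the work while the green channel underreports functional scaffolds. Ordinary Alexa 488 maleimide labeling (tenfold excess, one hour, room temperature) practically wipes out lipid-stimulated GTPase activity at just one dye or so per monomer. Steps 2 and 3 below matter most, and they also apply if you try milder or site-specific labeling.

1. Make candidates and inspect them for insolubility and aggregation. BODIPY-FL iodoacetamide, at roughly two dyes per monomer, can maintain stimulation, but it raises basal activity, may aggregate the protein and has not been shown to support severing. Monomeric EGFP can go on either terminus, though both placements impair Drp1.

2. Measure GTPase activity with only the probe present, and run wild type separately. Combine 1 µM protein and 1 mM GTP in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂ at 37 °C. Do this with and without 100 nm liposomes (25:75 cardiolipin:DOPC, 100 µM lipid), reading phosphate with malachite green. Divide the liposome rate by the basal rate and discard anything close to one. Look at the raw rates as well, since a fusion can lose more than half of both.

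3. Put the probe on tubes by itself for ten minutes, then wash and make sure it has bound.

4. Film with a probe that clears both tests. One option that works is 0.5 µM each of C-terminal fusion and unlabeled Drp1, in the same buffer with 1 mM GTP at 25 °C. That ratio isn't known to be optimal.

5. Score the fraction of tubes cut in your red channel against unlabeled Drp1 at matching radii, and use less probe if it falls. Check the tubes before faulting the probe. Your cardiolipin exceeds the roughly 20 mol% required, but cutting drops off above a 200 nm radius and stops above 250 nm.

Reports from different labs are mixed, with no consensus on the better terminus, so confirm all this with your own protein.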